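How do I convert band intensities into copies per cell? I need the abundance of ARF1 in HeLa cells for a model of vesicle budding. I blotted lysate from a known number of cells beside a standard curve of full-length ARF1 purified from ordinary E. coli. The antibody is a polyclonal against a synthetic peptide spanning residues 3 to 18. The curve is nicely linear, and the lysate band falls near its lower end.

Reading straight off that curve could give your model far too little ARF1. Cellular ARF1 is myristoylated on Gly2, whereas your standard is unmodified because E. coli lacks N-myristoyltransferase. An antibody against a bare N-terminal peptide may barely see the lipidated protein, so your faint band could represent just an unmodified minority. Polyclonality, denaturation and an immunogen starting at residue 3 do not rule this out.

Repeat the blot with an ARF1-specific antibody against a distant epitope, keeping lysate and standards within the linear range. Then calculate copies per cell as grams of ARF1 in the lane, divided by its molar mass, multiplied by Avogadro's number, and divided by the number of cells loaded.

How often sera behave this way is unknown. To check yours, coexpress ARF1 with the transferase, purify the modified form, and confirm its 210 Da gain by intact mass. Blot dilutions of both forms and compare antibody signal per unit of total-protein stain. Keep your original estimate only if the two respond about equally.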